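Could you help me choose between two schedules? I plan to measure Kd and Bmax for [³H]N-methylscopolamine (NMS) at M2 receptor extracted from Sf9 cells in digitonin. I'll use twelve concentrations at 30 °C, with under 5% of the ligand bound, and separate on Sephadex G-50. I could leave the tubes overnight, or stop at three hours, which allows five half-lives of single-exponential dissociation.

Ligand depletion is the usual concern with saturation curves, but with under 5% bound you can put it aside.

What interests me is that your shorter schedule infers equilibrium from how quickly ligand leaves. This assumes that the sites keep the same properties throughout. If they slowly move between states, binding goes on changing long after ligand exchange should have finished, and a clean dissociation curve need not show it.

Your preparation appears to behave this way, with sites drifting toward lower affinity. At 30 °C, NMS binding peaks at about 20 minutes, falls markedly, and then holds at a nonzero level from 9 to 21 hours. At three hours you would be sampling the descent, and would overstate affinity, capacity or both. The higher counts make the short incubation look kinder to the receptor, but continuing inactivation would not stop at a plateau.

Take the overnight schedule, allow about 15 hours, and expect a Kd near 10 nM. Confirm the timing once in your own extract by following specific binding at about 1, 10 and 100 nM. Sample densely in the first hour, then at 3, 6, 9, 15 and 21 hours, and keep going past any early flattening, which may only be the peak. Your chosen time should lie on the plateau at all three concentrations, and those final values should fall on a separately measured 15-hour saturation curve.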